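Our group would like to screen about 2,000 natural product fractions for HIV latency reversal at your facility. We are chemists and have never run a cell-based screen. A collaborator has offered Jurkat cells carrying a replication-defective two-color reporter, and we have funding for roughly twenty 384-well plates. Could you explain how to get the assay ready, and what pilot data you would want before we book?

The screen looks feasible. At 320 fractions per plate, with 64 wells for controls, one pass takes seven plates. I would budget four for development and piloting, seven for screening, and nine for confirmation and repeats.

1. Obtain the reporter map and biosafety approval, and ask whether the cells are a stable latent clone. Typically, one color reports HIV activation and the other marks the provirus. Ideally, have your collaborator train one of you in culture.

2. Test for mycoplasma and freeze a single bank. Keep cultures below about one million cells per mL.

3. Start with 20,000 cells in 50 µL per well, reading at 24 and 48 hours to choose a time. Flow cytometry with a viability dye suits these suspension cells. Imaging is an alternative if plate-based flow is unavailable.

4. Use DMSO as the negative control and 10 ng/mL TNF-alpha as the positive, with a vorinostat titration to check sensitivity to another mechanism. Test DMSO tolerance, aiming for 0.5% or less. If both activators work poorly, ask whether the marker's promoter sits between the tat/rev coding exons. That can deplete Tat and Rev, which drive HIV expression, and hide real hits. Not every such reporter is affected, so have your collaborator compare its spliced tat/rev RNA with the parent construct's. If it is much lower, request a reporter with the marker downstream of those exons.

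5. Pilot about 100 representative fractions at two concentrations, such as 2 and 10 µg/mL, on two days. Include parental Jurkats, because fluorescent natural products can mimic hits.

Before booking, we would want to see control dose responses, Z′ (a measure of control separation) around 0.5 or better on separate days, vehicle viability above 90%, no strong edge effects, and agreement between pilot runs. Please also send example flow plots and your stock concentrations, solvent and plate format.

Afterward, retest hits in dose response alongside viability and parental cells, then in a second latency model. Dereplicate early for phorbol esters and related PKC activators, especially from Euphorbiaceae or Thymelaeaceae, and reserve some of every fraction for isolation work.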